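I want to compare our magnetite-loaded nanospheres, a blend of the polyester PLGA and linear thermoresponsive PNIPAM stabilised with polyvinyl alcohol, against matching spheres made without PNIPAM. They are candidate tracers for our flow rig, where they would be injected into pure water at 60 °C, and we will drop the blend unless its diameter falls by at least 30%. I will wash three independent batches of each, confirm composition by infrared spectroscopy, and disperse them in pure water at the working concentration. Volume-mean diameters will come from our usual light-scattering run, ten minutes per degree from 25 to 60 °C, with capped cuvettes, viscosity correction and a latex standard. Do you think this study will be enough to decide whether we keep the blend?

Light scattering records intensity fluctuations, which give a diffusion coefficient and then a diameter. Could that conversion fake shrinkage? Water's viscosity nearly halves between 25 and 60 °C, but this is corrected, the caps limit evaporation, and the latex standard should expose convection or temperature errors. Could clumping hide shrinkage instead? Collapsed PNIPAM is sticky, but polyvinyl alcohol and salt-free water favour stability, and substantial aggregation should show in the size distributions.

So I can probably trust the diameter at 60 °C, but is it the diameter the spheres would have in the rig? Thirty-five degrees at ten minutes each takes almost six hours, whereas injection heats them within seconds. Those routes agree only if size depends on temperature alone. That is reasonable for a crosslinked gel, but these PNIPAM chains are linear and held in place only physically.

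What could the route change? PNIPAM collapses near 32 °C, and wet PLGA softens at roughly 30 to 45 °C. On a slow ramp, the chains begin collapsing while the matrix is still fairly stiff, and the polymers then have hours to separate, relax or shed PNIPAM. On injection, collapse and softening happen together, so contracting chains might pull the whole sphere inward, or form a skin that traps water. A 30% fall in diameter means losing about two thirds of the volume, so such differences could easily decide the outcome. Neither the PNIPAM-free spheres nor the initial infrared spectra would reveal this, and three batches would simply repeat the same history.

Would hydrolysis matter too? PLGA degrades faster when warm, but a few hours should remove little mass, and the plain spheres would flag gross erosion.

As it stands, I do not think the study is enough. I am fairly sure the ramp risks a wrong decision, though unsure in which direction. Inject fresh aliquots of both formulations into water preheated to 60 °C, follow diameter over the rig's residence time, and apply the 30% rule to that result.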